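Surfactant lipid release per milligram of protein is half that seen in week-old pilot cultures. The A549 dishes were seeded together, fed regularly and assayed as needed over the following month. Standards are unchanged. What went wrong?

Most likely, the cultures aged past their peak. In unpassaged A549 cells in DMEM, surfactant lipid release per milligram of protein is highest at about a week. It then falls even with regular feeding, probably from crowding stress, and by two weeks many cells can be dying. Unchanged standards argue against a detection problem.

Plot release per dish, protein per dish and their ratio against days since seeding. That should help separate these possibilities:

1. The older cells really released less. Lipid synthesis slows with age, and phosphatidylglycerol synthesis can almost stop by the fourth week. Look for falling release per cell, yellow medium or a weaker response to a secretagogue. Use younger cultures and a fixed interval from the last feed. If you use a radiolabel, larger unlabelled stores can also dilute it.

2. Protein rose without a matching rise in secretion. Older cultures accumulate cells and matrix, and buried cells may contribute little to release. Steady lipid per dish with doubled protein points here. Check against cell number or DNA, and report release as a percentage of medium plus cell lipid.

3. Something changed after the pilot. If even the week-old dishes were low, compare passage number, serum lot and seeding density, and check extraction recovery with a spiked sample. If those match, thaw a vial close to the pilot passage.

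For the next run, stagger the seeding so that every dish is assayed on day 7 at the pilot density. The exact peak may shift with density and medium, so compare days 4, 7 and 10 once. Feed 24 hours beforehand, keep washes and collection times identical, and spin the collected medium to remove cells. Assaying week-old dishes alongside any remaining old ones, in triplicate, is the quickest direct confirmation.

Your existing results may still be usable where treatments and controls were assayed at the same age, but don't pool them across the month. Beyond about day 10, check viability before trusting them, since dying cells release membrane lipids.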